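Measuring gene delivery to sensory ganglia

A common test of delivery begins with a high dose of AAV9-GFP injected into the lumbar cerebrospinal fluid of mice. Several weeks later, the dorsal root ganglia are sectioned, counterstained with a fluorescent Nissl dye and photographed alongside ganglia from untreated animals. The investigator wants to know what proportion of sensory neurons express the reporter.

Identify neurons in both channels, and examine the tissue for damage. Intensely fluorescent neurons can lack Nissl staining, while others may have been replaced by satellite cell nodules. Selection by counterstain alone can therefore understate delivery and conceal toxicity.

Working blind with GFP hidden, outline the N stained neurons that show nuclei. Then reveal an unsaturated GFP image and add overlooked cells that have neuronal size, shape and a nucleus. List doubtful profiles and clusters of small, packed nuclei separately. Apply one threshold, taken from untransduced ganglia, to obtain P original positives and A added positives. Report both 100 × P/N and 100 × (P + A)/(N + A) per animal. The adjustment rests on reasoning rather than validation. Near 75% transduction, missing a tenth of the positives costs about two percentage points.

No recount restores dead cells, so grade neighboring hematoxylin and eosin sections blind, from normal, through increased mononuclear cells, to nodules replacing neurons. Compare neuron numbers and sizes with controls, although measuring loss requires stereology. Where lesions occur, express transduction as a percentage of surviving neurons.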